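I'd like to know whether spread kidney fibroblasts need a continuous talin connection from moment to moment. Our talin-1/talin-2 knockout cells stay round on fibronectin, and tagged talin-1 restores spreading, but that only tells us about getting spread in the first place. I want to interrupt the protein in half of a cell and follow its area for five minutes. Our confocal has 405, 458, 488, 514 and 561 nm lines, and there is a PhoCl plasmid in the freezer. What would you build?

I would use AsLOV2-Zdk2, which bears talin-like tension on a scale of minutes in darkness and lets go under dim blue light. Don't rely on tension to release PhoCl or PhoCl2c. Strong 405 nm light can damage adhesions without producing collapse, though evidence beyond talin is lacking.

1. Divide talin-1 after residue 447 into head–mCherry–AsLOV2 and Zdk2–YPet–rod.

2. Use V416L. It rebinds about threefold more slowly than wild type, so fewer links reform between pulses. Avoid the fast I427T variant.

3. Verify that your knockouts spread in the dark with both chains, but with neither alone.

4. Record at 514 and 561 nm. Leave 488 nm off, because it triggers release.

5. Pulse half the cell repeatedly at 458 nm, beginning near 3 mW/cm² with four scan iterations.

6. Treat a light-insensitive version (C450A, L514K, G528A, L531E and N538E together) identically. Shorten the intervals if needed, provided this control stays unaffected.

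Expect the rod to slide inward while the head stays put, and the lit side to collapse within tens of seconds. Unlit adhesions should remain.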